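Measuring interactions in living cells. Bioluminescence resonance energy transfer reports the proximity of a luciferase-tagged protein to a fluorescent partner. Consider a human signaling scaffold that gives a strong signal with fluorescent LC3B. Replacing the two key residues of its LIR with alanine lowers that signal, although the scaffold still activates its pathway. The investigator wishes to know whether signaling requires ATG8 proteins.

Energy transfer reports only on the partner supplied. The mutant may retain other ATG8 partners that sustain signaling. Construct a second mutant lacking the core and its C-terminal flank, roughly −1 to +8 from the aromatic residue, provided this spares folded domains and localization signals. Measure wild type and both mutants at matched expression with LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, then compare their signaling. Reserve the term "binding-deficient" for a mutant strongly impaired with every wild-type partner. These boundaries have little precedent, so the deletion must pass the same test.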